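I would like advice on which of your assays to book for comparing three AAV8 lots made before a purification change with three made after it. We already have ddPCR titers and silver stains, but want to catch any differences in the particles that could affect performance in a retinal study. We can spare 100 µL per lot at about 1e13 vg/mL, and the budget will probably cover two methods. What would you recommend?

I'd book a cell-based relative potency assay and charge detection mass spectrometry (CDMS). Potency tells you whether the lots perform differently per genome, while CDMS measures empty, partial, full and overfilled capsids, whose proportions often shift with purification and aren't resolved by your existing tests.

For potency, run all six lots together as dose responses in triplicate against one reference, starting with roughly 1e3 to 1e6 vg per cell. AAV8 transduces cultured cells poorly and retinal promoters may be silent in HEK293, so confirm a usable signal with one lot first. Allow about 30 µL per lot for potency and 20 µL for CDMS, confirming volumes when you book, and aliquot once into low-binding tubes.

If no suitable cells are available, substitute LC-MS peptide mapping, which detects deamidation and oxidation that CDMS misses. I'd also choose it over CDMS if the change mainly involved harsher pH or longer holds and left full capsid enrichment alone. Mass photometry is a cheaper alternative to CDMS, though it resolves partials less well, while analytical ultracentrifugation would take much of your sample.

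If the change involved anion exchange and potency differs despite similar CDMS profiles, follow up on an analytical QA monolith at pH 9.0 with 10 mM MgCl2 in both buffers. Full capsids with an exposed VP1 N-terminus survive CsCl banding and may be somewhat less potent, and the magnesium helps resolve them as a late peak.

Keep some of the remainder for endotoxin testing if that hasn't been done. It is inexpensive, and even low levels can inflame the eye and look like a difference in vector performance.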